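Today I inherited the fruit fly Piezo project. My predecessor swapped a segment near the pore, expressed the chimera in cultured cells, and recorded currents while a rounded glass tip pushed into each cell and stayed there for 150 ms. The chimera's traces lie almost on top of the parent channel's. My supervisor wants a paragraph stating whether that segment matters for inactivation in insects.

The tip stayed still, which means force was probably draining away as each cell relaxed. The resulting deactivation could make a poorly inactivating chimera mimic its parent. Before dismissing this segment, I need cell-attached pressure clamp. Provided both channels respond well to stretch, I will compare how much current survives 500 ms of near-saturating suction, and how much a milder conditioning step suppresses an immediate test response. Both must agree before I write "normal." Findings are mixed even for mammalian PIEZO1, so I will check whether the two stimuli disagree here.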